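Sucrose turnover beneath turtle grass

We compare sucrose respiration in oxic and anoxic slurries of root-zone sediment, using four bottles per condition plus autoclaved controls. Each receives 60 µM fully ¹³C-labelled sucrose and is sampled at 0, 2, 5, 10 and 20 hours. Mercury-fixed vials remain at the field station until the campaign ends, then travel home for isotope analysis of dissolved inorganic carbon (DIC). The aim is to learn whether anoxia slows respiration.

1. Draw 5 ml each time, replacing it with nitrogen or filtered air to maintain the treatment.
2. Seal 3 ml in a nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride (hazardous waste). Even this dose may leave cells respiring sucrose, and inflated late anoxic readings could conceal inhibition. Autoclaved controls contain no survivors to warn you.
3. Put the other 2 ml, unpoisoned, straight into a −20 °C freezer. Never skip this, even at zero hours, because it is your independent record of consumption.
4. Assay that portion for labelled and native sucrose by GC-MS, matching the standards' salinity because salt affects the response.
5. Release the vial's CO₂ with 50 µl of 20% phosphoric acid and measure its isotopes. Multiply DIC by the ¹³C atom fraction above background to obtain excess ¹³C.
6. Exclude and document vials whose excess tops twelve times the labelled sucrose lost, allowing for combined measurement error. Each molecule supplies only twelve carbons. Some enter biomass or fermentation products, so passing does not rule out slight inflation.
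7. Fit the retained time courses, correcting for withdrawals, headspace and dilution. Divide by the labelled fraction, since native sucrose can reach tens of micromolar.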